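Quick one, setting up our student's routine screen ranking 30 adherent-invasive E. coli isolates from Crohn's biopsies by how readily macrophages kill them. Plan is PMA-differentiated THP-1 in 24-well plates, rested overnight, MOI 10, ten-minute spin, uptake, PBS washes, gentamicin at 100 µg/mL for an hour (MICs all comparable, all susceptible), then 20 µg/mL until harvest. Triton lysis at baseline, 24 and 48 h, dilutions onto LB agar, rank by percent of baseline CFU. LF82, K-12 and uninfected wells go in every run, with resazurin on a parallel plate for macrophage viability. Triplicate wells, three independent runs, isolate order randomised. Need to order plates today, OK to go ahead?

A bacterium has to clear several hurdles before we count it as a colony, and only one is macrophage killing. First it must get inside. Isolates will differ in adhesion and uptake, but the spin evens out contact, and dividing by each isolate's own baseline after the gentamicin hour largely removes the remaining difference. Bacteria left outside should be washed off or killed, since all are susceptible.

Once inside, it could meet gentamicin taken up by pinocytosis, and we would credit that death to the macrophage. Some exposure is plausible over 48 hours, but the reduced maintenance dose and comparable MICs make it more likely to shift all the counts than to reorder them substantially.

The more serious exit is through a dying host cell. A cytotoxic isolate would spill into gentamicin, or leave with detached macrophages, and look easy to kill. How many macrophages would have to die for that to matter? Possibly very few, if they carry much of the bacterial load. Resazurin would flag a collapsing monolayer, but could easily miss those few. Meanwhile, continuous gentamicin destroys the evidence that their bacteria came out alive. Over 48 hours, an isolate that exits often could therefore rank as readily killed despite surviving well inside cells. We need to count the bacteria that leave.

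Order the plates, and add a two-hour antibiotic-free window, after two washes, before each later harvest. Plate each well's entire supernatant and its lysate separately. Check by timed counts of macrophage-free supernatant that each isolate does not multiply in that time, shortening the window if it does. Show the released fraction beside percent of baseline, and withhold the label of poor survivor wherever release is high.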